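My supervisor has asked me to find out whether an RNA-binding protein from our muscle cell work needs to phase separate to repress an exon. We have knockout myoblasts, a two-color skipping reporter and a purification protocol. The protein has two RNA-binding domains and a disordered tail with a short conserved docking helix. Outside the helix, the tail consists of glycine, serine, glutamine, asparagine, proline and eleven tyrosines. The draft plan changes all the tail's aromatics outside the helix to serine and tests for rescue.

Before ordering this, I should ask what else the substitution removes. Replacing all aromatics misleads when it lumps together types with different jobs. TDP43 is the case I remember: changing its phenylalanines to serine is enough to block condensation, while also removing the tryptophans beside its helix damages splicing for a separate reason.

Our tail's only aromatics outside the helix are tyrosines. Replacing all aromatics is therefore already a single-type substitution, and there is no rarer type to spare or test separately. The draft design stands.

First, I will change the eleven tyrosines to serine and keep the helix. I will tag this mutant, wild type, a tail deletion and an RNA-binding deletion identically. The deletions will give me a scale for partial defects.

Second, I will compare condensation across matched nuclear concentrations, so that low expression cannot pass for an inability to condense. If native foci are too small to score, I can screen constructs with a fluorescent protein in place of the RNA-binding domains.

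Third, I will purify full-length wild type and mutant and titrate both past the physiological concentration, with and without RNA. I will include low RNA concentrations, which can promote condensation.

Fourth, I will rescue the knockout myoblasts. For each cell I will divide the skipping-dependent signal by the constitutive signal, plot the ratio against tagged protein abundance, and compare constructs where their expression overlaps.

Fifth, I will make stable lines near native expression and measure endogenous target exons, since a reporter can give a different verdict.

If the mutant stays soluble and still represses the exon, that argues against a requirement for condensation in these cells, although submicroscopic assemblies and modest efficiency effects would remain possible. If it fails, I will report the result as ambiguous, as I would for any inactive mutant, because the tyrosines themselves might have another job.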